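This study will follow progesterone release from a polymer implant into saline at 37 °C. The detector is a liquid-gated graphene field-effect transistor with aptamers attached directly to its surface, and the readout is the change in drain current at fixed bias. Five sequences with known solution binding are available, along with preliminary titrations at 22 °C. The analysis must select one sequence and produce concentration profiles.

**Rationale.** Progesterone carries no charge, so the expected signal comes from binding moving DNA charge relative to the channel. That movement depends on the unbound conformation, which varies with temperature. Binding may therefore persist while the signal disappears or changes sign. The preliminary titrations will not be used for exclusion or calibration, even after baseline correction.

**Measurements.** Every sequence and a nonbinding control will be titrated in triplicate in release medium at 22, 30, 35, 37 and 39 °C. The baseline and each ascending addition will be allowed to stabilize. Amplitudes will be compared within devices.

**Selection.** Signed current changes will be fitted to S = Smax·c/(K + c), allowing either sign for Smax. We will select a sequence with reproducible dose dependence at 37 °C and no silent region nearby.

**Quantification.** Unsaturated readings will be converted by c = K·S/(Smax − S), using that device's 37 °C parameters.

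**Limitations.** Evidence for reversal comes from hydrogel organic transistors, so the direction and any silent range on graphene will be measured directly. Flat responses will be reported as "no signal", with binding left undetermined.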